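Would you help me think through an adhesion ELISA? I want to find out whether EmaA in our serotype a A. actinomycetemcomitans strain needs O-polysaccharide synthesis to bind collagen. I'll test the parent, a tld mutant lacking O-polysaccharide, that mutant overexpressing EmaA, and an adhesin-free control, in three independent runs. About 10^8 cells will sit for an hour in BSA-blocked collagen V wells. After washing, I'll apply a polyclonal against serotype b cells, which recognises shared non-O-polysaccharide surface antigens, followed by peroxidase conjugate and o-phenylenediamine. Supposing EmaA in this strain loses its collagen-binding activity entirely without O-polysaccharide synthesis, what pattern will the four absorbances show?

Your signal depends both on how many cells remain bound and on how well the antibody sees them. A serotype b antiserum could be a problem if it relied on O-polysaccharide, but yours recognises shared antigens present on all four strains. Losing O-polysaccharide might expose those antigens somewhat better. To hide a complete loss of binding, though, that gain would have to lift a small background population to the parent's signal, which is unlikely. Comparing equal numbers of directly immobilised cells would check it.

The strain could also mask the loss if fimbriae or other adhesins dominated its attachment to collagen. Nothing you describe suggests that, and your adhesin-free control will show how much binding remains without EmaA.

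Under your assumption, expect a high absorbance for the parent and similarly low absorbances for the tld mutant, the overexpressing mutant and the adhesin-free control. Those three will probably sit above the reagent blank because some cells stick nonspecifically. Overexpression should give no rescue, since more inactive EmaA still cannot bind collagen. Provided that the extra EmaA reaches the surface, this would support a loss of activity over a simple shortage of adhesin.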